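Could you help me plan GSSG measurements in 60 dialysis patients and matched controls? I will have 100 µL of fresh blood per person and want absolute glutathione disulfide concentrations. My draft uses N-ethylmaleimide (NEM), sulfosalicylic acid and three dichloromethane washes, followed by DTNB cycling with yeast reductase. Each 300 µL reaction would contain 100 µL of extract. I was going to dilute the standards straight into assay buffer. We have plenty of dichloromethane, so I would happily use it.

Replace the dichloromethane with octanol. At your extract fraction, dichloromethane costs about half the rate in neutralized standards, and chloroform and ethyl acetate cost more. The exact penalty in acidic blood extracts isn't established, but your draft could understate GSSG twofold from this step alone. Octanol retains nearly all the rate, and the procedure below agrees with HPLC in human blood.

1. At collection, dilute the blood tenfold in hypotonic buffer and immediately give it two minutes in about 2 mM NEM.
2. Use 5 µL of 60% trichloroacetic acid (TCA) per 150 µL, then centrifuge. Sulfosalicylic acid slows cycling much more, even neutralized.
3. Mix about 150 µL of supernatant vigorously with 750 µL of octanol for two minutes. Spin for 30 seconds and discard the top phase. Repeat twice, and skip evaporation.
4. Pipette the aqueous phase into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base.
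5. Put your standards through all of this before assaying. Doing so should correct for slowing, but would not recover signal lost with dichloromethane.

If you want to keep your solvent, test it first. Extract plain buffer and a blood-free NEM/TCA mock with dichloromethane, and another mock with octanol. Bring all to pH 7.4, add GSSG to 200 nM, and assay them like samples beside equally spiked, unextracted buffer. Keep dichloromethane if its mock retains at least three-quarters of that control's blank-subtracted rate.

Below that, switch. Slow extracted buffer implicates the solvent itself, which is the likely but unproven explanation, whereas normal extracted buffer suggests leftover NEM or TCA. Octanol works in both cases. Should the octanol mock lag too, recheck your acid, pH and NEM.

With no validated protocol to preserve, I would go straight to TCA, octanol and processed standards for this cohort.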